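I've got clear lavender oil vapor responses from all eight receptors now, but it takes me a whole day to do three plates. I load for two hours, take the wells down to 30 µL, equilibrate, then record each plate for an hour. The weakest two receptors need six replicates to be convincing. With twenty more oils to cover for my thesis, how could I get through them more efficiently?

I'd stagger the loading and shorten the recording first. Reanalyze your lavender data using only the first 10, 15 and 20 minutes, and pick the shortest window that still separates the weakest two receptors from vector controls. If 20 minutes works, start loading a plate every 35 to 40 minutes, so each gets the same two hours and equilibration, with time to air out the reader between runs. Six plates then take about six hours.

Also try leaving 50 µL in the wells. Going down to 30 µL can weaken the response despite the shorter diffusion path, possibly through drying or loss of substrate. The best volume depends on your setup, so compare both on lavender, subtracting unstimulated wells of the same volume. If 50 µL makes the weak two convincing in triplicate, cut their replicates and keep that volume for every oil.

Next, fit each oil on one plate, because vapor reaches every well. Triplicates of the six stronger receptors, six wells each of the weak two if still needed, and six vector wells come to just 36 wells, which fit away from the edges. Seed and load only those, put buffer in the rest, and transfect each day's plates from shared master mixes. With four oils, a solvent plate and a lavender reference per day, the first pass takes five assay days.

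Screen at one dilution, starting with the one that worked for lavender, and save concentration series for the interesting oils. Confirm those in three independent transfections, along with any negatives your thesis depends on. If a trace is still climbing at the cutoff, give that oil the full hour on repeat. If the vector wells fall well below those on the solvent plate, retest tenfold more dilute, since some oils harm cells or suppress luminescence.

If the weak receptors really need the hour, expose staggered plates in separate sealed containers outside the reader, taking just a baseline and an endpoint. You lose the kinetics, so compare this with your usual method on lavender first.

Carryover is the main risk of going faster. Run the solvent plate first, keep oil stocks away from the loading plates, and check that baselines are flat before each exposure. On the first day, run an extra solvent plate after lavender to confirm your airing time is enough.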